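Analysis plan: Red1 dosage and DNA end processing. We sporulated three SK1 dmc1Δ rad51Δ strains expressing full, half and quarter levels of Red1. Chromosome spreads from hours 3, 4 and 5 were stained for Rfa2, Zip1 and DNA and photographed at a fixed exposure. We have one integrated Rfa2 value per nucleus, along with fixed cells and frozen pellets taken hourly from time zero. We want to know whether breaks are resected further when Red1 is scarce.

The variable being changed, Red1 dosage, also changes how often RPA forms large clumps in DAPI-poor parts of a spread. Such clumps occur even in rad50S cells, whose breaks go unresected. Integrated Rfa2 should therefore exaggerate resection most in the quarter-dose strain, and background subtraction will not fix this.

1. Prepare and stain rad50S counterparts at all three dosages alongside the test strains. Break-free controls could miss aggregates that need breaks.
2. Select Zip1-positive nuclei from times before prophase exit, checking spindle separation in the fixed cells. The quarter-dose strain fails to arrest.
3. Outline each whole spread, then draw a chromatin mask without dilating it or filling its holes.
4. Set clump cutoffs for large area and weak DAPI on the rad50S images, and apply them blind. A brightness cutoff could discard long, genuine tracks.
5. Report the fraction of nuclei with clumps, scoring at least 100 per strain. Keep these nuclei in the analysis so that all strains are sampled alike.
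6. Measure foci and tracks on chromatin outside clumps: corrected signal = summed intensity − (retained area × background per pixel).
7. Divide clump intensity by whole-spread intensity, both background-subtracted, to estimate contamination. No established value exists.
8. Require that corrected rad50S signal approaches baseline and that strain differences survive reasonable cutoff changes. Otherwise, infer nothing about resection from the images.

Because this masking is unvalidated as a resection assay, the conclusion will rest on a hotspot Southern blot of the pellets. Resection smears the break fragment downward, while longer tracts destroy restriction sites and give bands above the parental fragment. Express those bands as a fraction of lane signal, subtract the time-zero value, and measure break levels separately. Low Red1 does lengthen resection, so a blot that agrees in direction will not validate the imaging.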